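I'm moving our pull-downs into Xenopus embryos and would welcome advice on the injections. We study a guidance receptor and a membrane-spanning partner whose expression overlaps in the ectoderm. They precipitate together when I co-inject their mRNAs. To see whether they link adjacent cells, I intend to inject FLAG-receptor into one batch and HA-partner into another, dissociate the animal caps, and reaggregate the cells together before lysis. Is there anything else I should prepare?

Prepare Myc-partner mRNA and co-inject it with receptor into a third batch. The receptor might need partner alongside it to grip a neighbour's copy, and endogenous supplies may be insufficient, leaving your planned aggregates consistently negative.

Reaggregate these doubly injected cells with HA-partner cells, pull down FLAG, and quantify HA per recovered receptor. Only HA must have come from next door. Control with aggregates lacking receptor, aggregates lacking HA, and extracts combined after lysis.

There is little evidence on how widespread this dependence is, so keep your planned aggregates for comparison.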